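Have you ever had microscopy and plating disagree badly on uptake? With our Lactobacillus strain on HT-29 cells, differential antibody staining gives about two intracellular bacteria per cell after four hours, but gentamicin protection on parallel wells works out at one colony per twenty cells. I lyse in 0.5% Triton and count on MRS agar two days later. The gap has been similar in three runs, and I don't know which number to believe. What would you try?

A fortyfold gap is plausible because the assays measure different things: microscopy counts bacteria alive or dead, while plating counts surviving clumps or chains. My best bet is that many internalized lactobacilli are dead by four hours, with chains widening the gap, but I would rule out the Triton first because that is easiest.

Expose a known inoculum to 0.5% Triton for your usual handling time, alongside 0.1% Triton, sterile water and PBS, then plate. If recovery drops, switch to the gentlest treatment that still lyses the HT-29 cells. Look at the lysate too, since a chain of five gives only one colony, and pipette thoroughly to disperse cell clumps. Incubate the MRS plates anaerobically and recount at three to four days, as stressed bacteria can emerge late.

Next, check whether microscopy overcounts. Bacteria under mucus or between cells can escape the first antibody and appear intracellular after permeabilization. Run bacteria bound at 4°C through the same staining, where almost none should score as inside, and add a four-hour cytochalasin D control at about 1 µg/mL. If either still gives high counts, titrate up the external antibody and verify positions in confocal stacks with a membrane marker.

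Gentamicin can also enter cells and kill bacteria during long or concentrated exposures. Compare your conditions with the lowest dose that clears a cell-free inoculum in 30 to 60 minutes, testing about 25 to 100 µg/mL, and wash three times before lysis.

If those checks pass, infect for one to two hours, wash, and run both assays at intervals over the next four. Falling colony counts with steady microscopic counts support intracellular killing. In that case, report both numbers, as intracellular bacteria and recoverable CFU per cell, using cell counts from matched wells at harvest.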